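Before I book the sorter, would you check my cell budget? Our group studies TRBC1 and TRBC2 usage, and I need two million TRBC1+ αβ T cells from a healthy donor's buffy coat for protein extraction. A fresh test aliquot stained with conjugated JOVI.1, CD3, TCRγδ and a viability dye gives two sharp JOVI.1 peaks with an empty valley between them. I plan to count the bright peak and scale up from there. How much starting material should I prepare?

Scaling from the bright peak is sound. The undercount that troubles this kind of work occurs when weak anti-TRBC2 staining blends positive cells into the background. You are collecting TRBC1+ cells, detected directly and fully resolved in healthy blood, so no TRBC2 reagent affects your estimate.

1. In the test file, select live single cells, then CD3+TCRγδ− lymphocytes.
2. Put the JOVI.1 boundary in the valley.
3. Calculate f = TRBC1+ αβ events / all live single mononuclear events. This denominator matches the cells you will count for loading.
4. Ask the facility for its usual recovery fraction, r, including washes.
5. Prepare 2,000,000 / (f × r) live cells. If f were 0.20 and r were 0.5, you would need 20 million.
6. Sort the bright population and rerun a small portion to assess purity.

Separation with TRBC antibodies is not equally good in every lab, so confirm that the valley is still clear on the sorter before collecting. Your existing panel is sufficient.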